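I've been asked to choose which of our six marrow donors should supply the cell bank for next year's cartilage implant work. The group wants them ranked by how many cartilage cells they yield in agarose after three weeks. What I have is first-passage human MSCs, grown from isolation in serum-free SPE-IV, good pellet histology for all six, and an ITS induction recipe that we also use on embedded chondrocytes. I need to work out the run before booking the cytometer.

A medium can make good pellets from serum-free marrow MSCs and still fail to keep them alive in agarose. Our embedded chondrocytes offer no reassurance, since they survive where MSCs may not. If I reuse the recipe unchanged, I could end up choosing a donor from whichever few cells withstand an inadequate feed.

So all six get 5% SPE-IV from the first day to the last, which should protect them and still let them convert. The rest will be high-glucose DMEM with 1% ITS, 50 ng/mL BMP-2, 10 ng/mL TGF-β3, 100 nM dexamethasone, 50 µg/mL ascorbate-2-phosphate, 1 mM sodium pyruvate and 1% penicillin/streptomycin. I won't gamble on ITS+ instead, as I don't know that albumin is what they need.

I'll embed at 9 million cells/mL in 2% low-melting agarose, with one 100 µL disk per well of a 24-well plate. That commits me to three daily medium changes, then one every two to four days until day 21.

I have only one laboratory's word for the protection, with no figure for its size. Each donor therefore needs extra disks with and without SPE-IV, for live/dead staining in the gel around day 10.

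At harvest, each disk gets an hour at 37°C in 500 µL of 100 U/mL agarase. My staining order is fixable viability dye, surface integrin α10, fixation, permeabilization and procollagen IIB. Perhaps half the cells will come out dead, possibly through the release itself, so I'll gate them out and count survivors in undigested sister disks.

I'll rank donors on that live count multiplied by the IIB-positive fraction of live cells. Using α10 alone would understate yield, and total collagen II would include nonchondrogenic IIA. No donor loses marks for missing matrix, because collagen II can still be intracellular then. My recommendation will say that long-term matrix output remains to be tested.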